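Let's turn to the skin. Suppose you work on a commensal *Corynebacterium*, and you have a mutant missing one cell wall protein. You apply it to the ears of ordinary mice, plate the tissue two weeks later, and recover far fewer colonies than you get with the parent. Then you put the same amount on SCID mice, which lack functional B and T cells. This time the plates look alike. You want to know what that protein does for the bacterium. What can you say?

You can say that you found no difference at that dose. It is tempting to add that the protein fends off lymphocytes, but think about what a heavy inoculum does in a welcoming host. The parent fills the available space and stops. The mutant, even if it attaches badly, may get enough cells established to reach the same level. That ceiling is an untested explanation, and the evidence for the dose effect is narrow, so you check it in your own system.

First, and this matters most, you turn the dose down in the SCID mice. Run both strains at the original amount and at a tenth of it, and go lower if you can. One dilution can reverse your conclusion.

Second, look for a dose that pulls the strains apart while the parent still takes dependably, comfortably above your detection limit. If there isn't one, tell your readers which doses you tried.

Third, confirm with fresh mice, roughly ten to a group, and include the mutant with its gene restored. Every dose goes in the paper, even those where nothing differed.

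Fourth, if you want the size of the immune contribution, both kinds of mice must get the same doses. Average the log10 counts, take parent minus mutant in each host, and test the strain-by-host interaction dose by dose. When you recover no mutant, that difference is a lower bound.

Fifth, use the clock. Plate ears from ordinary mice around day three. If the mutant is already losing, adaptive immunity came too late to explain it. Check antibodies later, too. If only the parent provokes them, the mutant may never have settled in.

So how do you read the outcome? A deficit in SCID mice reveals a job beyond evading adaptive immunity, without ruling evasion out. Equivalence near the parent's colonization threshold, together with a deficit in ordinary mice that appears as adaptive responses do, makes the lymphocyte story believable.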